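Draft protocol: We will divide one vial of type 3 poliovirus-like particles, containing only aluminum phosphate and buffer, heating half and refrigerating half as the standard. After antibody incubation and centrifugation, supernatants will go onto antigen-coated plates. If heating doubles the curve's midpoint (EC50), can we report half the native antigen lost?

Comments: Unpurified supernatant enters the detection step, where accompanying substances can suppress signal. Enzymatic detection of a diatom sugar polymer can fail this way, possibly because neighbouring polymers inhibit the enzymes.

Bias requires an interfering substance that sample and standard don't share. Thimerosal can be one, lowering this ELISA's maximum and changing its slope, probably through the coating antigen or antibody, so that a preservative-free standard could hide losses. Your vial contains no preservative, and both halves have identical ingredients. The usual reading holds.

1. Dilute both halves identically in one run.
2. Fit the heated half using the standard's plateaus and slope.
3. Calculate 100 × standard EC50/sample EC50, and report a doubling as 50% remaining.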